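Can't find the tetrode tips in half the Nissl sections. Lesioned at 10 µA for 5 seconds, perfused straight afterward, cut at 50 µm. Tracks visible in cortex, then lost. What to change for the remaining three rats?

Most likely the lesions are too small and too fresh to see. Nissl shows them largely through the surrounding gliosis, which takes time to develop. Lesion under anesthesia, leave the tetrodes in place, and perfuse two to three days later, if your animal protocol allows. I'd also increase to about 20 µA for 10 seconds on each of two wires per tetrode, using less where tips are close together.

The current may also not be getting through, since fine wires can push an isolator to its voltage limit. Choose wires that recorded well, check the return connection, and measure the current across a series resistor while lesioning.

The other possibility is losing the tips during processing. After perfusion, fix the head overnight with the tetrodes in place, then retract them before removing the drive. Cut parallel to the tracks and mount every section in order. Tracks that end at a missing or torn section point to processing, whereas tracks that fade through an intact series point to the lesions.

Try this on one rat before committing the other two. If survival isn't possible, use about 30 µA for 10–15 seconds with the same overnight fixation. For the existing brains, try darkfield illumination, or GFAP or Iba1 staining on spare sections, which often reveals chronic tracks.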